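Amine-coated magnetic particles are meant to collect fluorinated pollutants from milk extracts. Rinsing them with acetone to remove fat can also release most of the pollutants, probably because binding is partly hydrophobic. The fraction collected afterwards then makes the milk seem cleaner than it is.

Crystal violet measures bacterial films by the colour that ethanol extracts from them. Treated films can hold back more dye than controls, hiding a real increase until a second extraction with acetic acid.

Both methods leave informative material outside the fraction that gets read.

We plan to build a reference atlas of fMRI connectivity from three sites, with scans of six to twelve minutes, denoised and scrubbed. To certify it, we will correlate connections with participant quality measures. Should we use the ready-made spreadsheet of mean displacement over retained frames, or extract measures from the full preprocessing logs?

This certificate also rests on what survives a cleanup, and uneven losses can make unlike samples look alike.

| Role | Milk | Film | fMRI |
|---|---|---|---|
| Overlooked | Acetone rinse | Retained dye | Scrubbed frames |
| Read | Later fraction | Ethanol extract | Remaining motion |

The spreadsheet understates restless participants' movement, so it could certify a biased atlas. Unlike dye, corrupted frames shouldn't be added back, so account for them by counting.

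Use the logs. Connectivity can pass against mean displacement while still depending on data loss. Within each site, test displacement, scrubbed-frame count and proportion retained, seeking over 95% overlap with each permutation null. If any fails, revisit denoising and exclusions, then repeat all three. Because scan lengths differ, judge an individual's loss by proportion.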